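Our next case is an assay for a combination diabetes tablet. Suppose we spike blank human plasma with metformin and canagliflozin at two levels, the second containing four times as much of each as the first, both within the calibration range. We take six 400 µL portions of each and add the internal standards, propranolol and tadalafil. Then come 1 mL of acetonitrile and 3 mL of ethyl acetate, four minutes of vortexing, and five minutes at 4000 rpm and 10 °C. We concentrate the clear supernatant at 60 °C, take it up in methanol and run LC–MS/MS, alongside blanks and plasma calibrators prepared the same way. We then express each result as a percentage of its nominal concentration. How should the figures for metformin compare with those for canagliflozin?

Ethyl acetate extraction works best for reasonably lipophilic, uncharged compounds. Canagliflozin fits, whereas metformin is a very polar cation, so a good deal of it could remain in any aqueous layer. Canagliflozin is highly protein-bound and might instead be lost with the pellet. The acetonitrile helps with both problems, releasing bound drug as it denatures the proteins and making the organic phase more polar. Absolute recoveries could still differ, and the internal standards needn't track them exactly.

However, you are calculating concentrations against plasma calibrators that undergo the same extraction. If only 40% of the metformin were recovered from both samples and calibrators, the result would still be 100% of nominal. The same cancellation applies to consistent ion suppression in this blank plasma. To bias your figures, losses would have to change with concentration, vary markedly between tubes or leave too little signal to measure. Partitioning at these trace levels should be close to proportional over a fourfold span, and both levels are within calibration.

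You should therefore find both drugs close to 100% of nominal at both levels, typically within about 15%, with no systematic shortfall for metformin. These figures measure accuracy, so their agreement wouldn't show that the two drugs are extracted equally well.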